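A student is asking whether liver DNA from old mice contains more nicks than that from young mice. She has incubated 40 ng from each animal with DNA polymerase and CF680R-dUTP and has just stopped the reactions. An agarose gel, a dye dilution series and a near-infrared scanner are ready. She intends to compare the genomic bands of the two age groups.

**Which step matters most now?**
She should run every reaction through a P30 gel-filtration spin column, measure the DNA in the flow-through and load that material.

**Why are electrophoresis and dye standards insufficient?**
The gel separates free nucleotide, but fluorescent impurities from the stock can accompany genomic DNA. Standards would count them as incorporated label, overstating nicking and understating any fold difference with age.

**How can she tell that purification worked?**
Controls lacking DNA or polymerase, given the same dye and cleanup, should show almost nothing at the genomic position. Remaining fluorescence calls for another purification.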